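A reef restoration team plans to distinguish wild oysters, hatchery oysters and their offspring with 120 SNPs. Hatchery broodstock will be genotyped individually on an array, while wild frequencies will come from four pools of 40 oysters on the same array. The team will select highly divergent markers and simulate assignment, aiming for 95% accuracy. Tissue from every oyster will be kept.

**What should the team measure before trusting the simulation?**

It should type one or two pools' members separately and compare pooled with individual panel Fst, using the same broodstock as the reference. Pools on arrays can exaggerate Fst, although this is not established for oysters. Even an excellent correlation between the two sets of frequencies would not exclude it.

**What should it try if the pooled Fst is higher?**

It should make the simulation more cautious. Wild frequencies of 0 and 1 become 0.025 and 0.975, or limits suggested by the individual genotypes. Every wild frequency f is then replaced by the first draw from Beta(kf, k(1 − f)) that lies closer to the hatchery value. Starting at 200, k is lowered until simulated parental Fst falls by at least the measured excess.

**When is the panel ready?**

It must reach 95% with and without any adjustment, including in populations uninvolved in marker selection. If it succeeds only before adjustment, the team should genotype the wild oysters individually and recalculate accuracy before surveying the reef.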